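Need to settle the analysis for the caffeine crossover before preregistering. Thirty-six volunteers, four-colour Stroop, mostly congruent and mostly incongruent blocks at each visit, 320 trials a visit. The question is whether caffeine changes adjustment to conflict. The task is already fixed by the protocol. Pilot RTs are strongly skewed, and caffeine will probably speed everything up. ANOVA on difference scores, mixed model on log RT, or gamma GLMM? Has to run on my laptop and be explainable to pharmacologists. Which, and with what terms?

Use the mixed model on log RT. It reduces the skew, runs easily on a laptop, and treats proportional speeding as a main effect of caffeine, so that alone won't masquerade as altered adjustment. It also gives ratios of geometric means, which pharmacologists know from bioequivalence studies.

In lmerTest, I'd fit log(rt) ~ drug * block * congruency + visit * block * congruency + block_position + colour + (1 + drug * block * congruency || subject). Here block means mostly congruent or mostly incongruent. Code the two-level predictors numerically as -0.5 and 0.5, which the double-bar syntax needs to work properly. The visit terms allow for practice changing the adjustment itself.

Preregister the drug by block by congruency interaction as the single primary test, two-sided with Satterthwaite degrees of freedom. Report it with a 95% interval, alongside percentage interference in each block type under each treatment. If convergence fails, try another optimiser, then remove lower-order random slopes with near-zero variance. Keep the three-way slope, since omitting it can inflate false positives.

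Analyse correct trials between 200 and 2,500 ms, excluding block openers and post-error trials. Run a secondary logistic mixed model on accuracy to check for a speed-accuracy trade-off. As a sensitivity analysis, add previous congruency and its interactions with congruency and drug, plus word and colour repetitions. Also add whether the required response matches the one at that word's last appearance in the block (at any lag, coded before exclusions), and its interaction with drug. Retrieving that response can mimic adjustment to conflict, though perhaps not in every task, so check whether these terms shrink the block by congruency and three-way estimates on the same trials. Unless the task includes items with equal proportions in both block types, call the outcome a proportion congruency effect, since word and response learning can also contribute.

ANOVA on each person's mean log RTs is a good fallback and should agree closely. Raw difference scores are useful for showing milliseconds, but shrink with general speeding. I'd choose an identity-link gamma GLMM only if the hypothesis were specifically about milliseconds, as convergence is often troublesome.

Before registering, simulate from the pilot to find your smallest detectable effect. The rare cells probably hold only 30 to 40 trials, so a null result may leave modest effects open.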